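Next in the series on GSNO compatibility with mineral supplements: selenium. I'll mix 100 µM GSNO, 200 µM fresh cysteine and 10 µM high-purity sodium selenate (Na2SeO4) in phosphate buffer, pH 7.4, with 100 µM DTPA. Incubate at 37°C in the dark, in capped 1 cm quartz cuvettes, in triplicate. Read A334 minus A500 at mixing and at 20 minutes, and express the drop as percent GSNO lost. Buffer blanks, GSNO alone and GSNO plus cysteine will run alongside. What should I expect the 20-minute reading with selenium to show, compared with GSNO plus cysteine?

Selenium compounds can catalyse nitrosothiol breakdown when a thiol is present, so it is tempting to predict a faster loss. That chemistry, though, needs a reduced species such as a selenol or selenide, which thiols readily generate from diselenides or selenite. My salt is selenate, with selenium in the +6 state. Like sulfate, it is kinetically very sluggish, and organisms need enzymes to reduce it. I see no plausible way for 200 µM cysteine to activate a useful amount at pH 7.4 within 20 minutes.

What else arrives with the selenate? Selenite contamination would be the relevant impurity, but even a tenth of a percent would supply only 10 nM, which is unlikely to move this reading beyond replicate scatter. Trace copper or iron should be held by 100 µM DTPA. The extra 20 µM sodium is trivial in phosphate buffer, and selenate is too weak a base to shift the pH.

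Cysteine itself will react, exchanging the nitroso group with GSNO to form some S-nitrosocysteine. That product absorbs similarly near 334 nm, so the exchange is almost invisible, and my percentage really describes loss of total nitrosothiol. S-nitrosocysteine is less stable and may contribute a modest decline, but darkness and chelation restrain that, and it will happen equally in both cysteine mixtures.

Nor should the optics produce a false difference. At 100 µM in a 1 cm cuvette, GSNO gives an absorbance of about 0.09, so a thousandth of an absorbance unit corresponds to roughly one percent. Selenate absorbs at neither wavelength, and without reduction there will be no red colloidal selenium to disturb the A500 correction. A gap of a percentage point or two could easily be noise, while substantial catalysis would be obvious.

I expect the selenium cuvettes to be indistinguishable from GSNO plus cysteine at 20 minutes, with the same small loss in each. My confidence is high for this form of selenium, and I'll run the experiment as written.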